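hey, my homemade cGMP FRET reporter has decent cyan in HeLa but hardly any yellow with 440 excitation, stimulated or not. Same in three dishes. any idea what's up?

My best bet is that the yellow protein is missing or isn't maturing. Excite it directly at about 500 nm and collect around 535 nm, ideally alongside cells expressing YFP alone. That separates the main possibilities in minutes.

If the control glows and your reporter doesn't, sequence the whole plasmid. A frameshift or stop after an upstream CFP would give exactly this, and similar CFP and YFP genes can recombine, especially in lentiviral vectors. Reclone, using a codon-diversified acceptor if recombination is the culprit. If the sequence is right, try Venus or Citrine, which fold better at 37 C and tolerate acid and chloride better than EYFP.

If direct yellow is bright, check your FRET filters. CFP alone normally bleeds substantially into the yellow channel, so an almost black image suggests the wrong emission filter, dichroic or exposure. A known CFP-YFP fusion will test that.

If the optics pass, the fluorophores are either cleaved apart or poorly positioned. An anti-GFP western should show one full-length band, whereas a band near 27 kDa suggests cleavage. For an intact sensor, try shorter linkers or a circularly permuted Venus.

When you retest, compare spectra of lysate with and without 100 µM cGMP. HeLa may make little cGMP in response to your stimulus, so a good sensor could still look unresponsive in cells.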